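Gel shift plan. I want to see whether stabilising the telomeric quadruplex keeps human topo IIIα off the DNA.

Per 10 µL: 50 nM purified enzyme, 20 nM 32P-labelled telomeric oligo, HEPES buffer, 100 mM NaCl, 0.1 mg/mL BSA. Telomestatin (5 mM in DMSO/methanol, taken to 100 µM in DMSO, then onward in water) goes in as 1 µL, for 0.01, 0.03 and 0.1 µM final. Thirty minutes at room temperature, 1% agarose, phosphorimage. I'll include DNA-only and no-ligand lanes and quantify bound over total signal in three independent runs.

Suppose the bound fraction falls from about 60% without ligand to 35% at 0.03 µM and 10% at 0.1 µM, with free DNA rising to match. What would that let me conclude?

I'll start with what separates the ligand lanes from the no-ligand lane besides telomestatin. Solvent is one difference, but going from 100 µM in DMSO to 0.1 µM leaves only 0.1% DMSO, with far less methanol. I'd expect it to take percent levels to disturb binding appreciably, so that won't explain a sixfold fall.

Could the compound itself disable the enzyme? With 60% of 20 nM DNA bound by 50 nM protein, simple one-to-one binding gives a rough dissociation constant of 25 nM. To reach 35% by inactivation, 30 nM ligand would have to remove about 30 nM enzyme, essentially molecule for molecule. That would require a very tight, unexpected interaction with the protein. Nonspecific sticking or aggregation is unlikely at these concentrations, especially with about 1.5 µM BSA present. By contrast, the ligand doses are 1.5 and 5 times the DNA concentration, just where I'd expect a tight quadruplex binder to take the oligo out of play.

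I also wonder whether the ligand changes how the signal is counted. It won't quench phosphorus-32, loading differences cancel in bound over total, and the matching rise in free DNA argues against precipitation or trapping in the wells. Nanomolar amounts of a neutral compound won't alter the gel itself. Some complex may dissociate during the run, so I'd treat the bound fractions as apparent values, but a constant loss wouldn't create a dose response.

I would conclude that telomestatin inhibits topo IIIα binding to this telomeric oligo in vitro, with half inhibition at roughly 0.04 µM under these conditions, consistent with the stabilised quadruplex being a poor substrate for binding. That figure is close to the DNA concentration, so it isn't an affinity constant. To demonstrate the structural dependence directly, I'd run the same titration on a mutant oligo that cannot fold, and I'd expect its binding to persist.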